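A western blot is meant to measure one protein by combining antibody recognition with size. I read that this can fail for secreted amyloid precursor protein in brain: the full-length form carries the same recognised domain and runs almost alongside it. I take from this that close relatives can swell a band without making it look mixed.

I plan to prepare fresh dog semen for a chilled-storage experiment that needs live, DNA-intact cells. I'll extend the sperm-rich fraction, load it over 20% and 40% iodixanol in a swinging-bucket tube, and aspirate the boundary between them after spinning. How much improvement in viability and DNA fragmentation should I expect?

My only criterion is that a cell falls somewhere between two widely spaced densities. Related forms can easily both satisfy so loose a test. If intact sperm are my secreted protein, damaged sperm may be my full-length form, and I would be overrating the preparation. I might then blame storage for damage that was there from the start.

The blot can't tell me sperm densities, but horses offer a guide. Dead and fragmented stallion sperm sit on 40% iodixanol along with healthy ones, so fragmentation barely falls and viability can worsen. That layer is simply a cushion, and sorting happens near 30% (1.163 g/ml). I therefore suspect I would gain little in dogs.

On a trial ejaculate, I'll load the semen in 30% iodixanol, with 40% beneath and 20% above, and spin at 1,000 × g for 20 minutes. I'll assay the starting sample and all bands for viability and fragmentation. The 20%/30% interface should be the one to keep. If it isn't, I'll adjust the densities for dogs.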